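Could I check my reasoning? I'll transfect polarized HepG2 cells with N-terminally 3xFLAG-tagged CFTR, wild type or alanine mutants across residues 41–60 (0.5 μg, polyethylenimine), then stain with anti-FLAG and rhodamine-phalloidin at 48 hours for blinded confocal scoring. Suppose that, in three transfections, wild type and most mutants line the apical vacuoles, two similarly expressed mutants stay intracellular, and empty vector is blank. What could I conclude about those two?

The blank empty-vector cells tell you that the FLAG signal is your construct, and phalloidin marks the actin-rich apical vacuoles independently of it. Similar expression makes it unlikely that the two mutants are simply too faint to see at the membrane, or so abundant that they swamp the export machinery. Blinded scoring over three transfections makes a chance difference unlikely too.

The tag sits at the same end as your mutations, so could it be disturbing trafficking? If it were keeping CFTR from the apical surface, tagged wild type would be stuck inside as well. Instead, wild type and most mutants carry the identical tag and arrive normally, so the difference lies with the substitutions.

As for what those residues do, reaching and staying at the apical membrane requires folding, exit from the endoplasmic reticulum, sorting and retention at the surface. Failure at any of these steps gives intracellular staining, and CFTR folds inefficiently to begin with, so your images identify residues that matter without showing that they form a dedicated sorting signal.

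You could conclude that the residues changed in those two mutants are needed for normal apical localization of CFTR in polarized HepG2 cells, while the other positions you tested within 41–60 tolerate alanine.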